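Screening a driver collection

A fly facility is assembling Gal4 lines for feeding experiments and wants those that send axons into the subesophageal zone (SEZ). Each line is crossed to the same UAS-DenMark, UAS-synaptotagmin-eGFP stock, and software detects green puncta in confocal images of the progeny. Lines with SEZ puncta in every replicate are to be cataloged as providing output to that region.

This rule could admit false hits, because the shared reporter can stain the SEZ regardless of driver, and replicates would agree. Before cataloging, cross the reporter to flies carrying no Gal4 and run their offspring through identical staining, imaging and detection. Treat any pattern recurring across unrelated lines as suspected background. Annotate SEZ output only where puncta follow a line's separately mapped branches and clearly exceed the driverless range. The artifact is poorly characterized and may not affect every stock, so blank controls would set this concern aside.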